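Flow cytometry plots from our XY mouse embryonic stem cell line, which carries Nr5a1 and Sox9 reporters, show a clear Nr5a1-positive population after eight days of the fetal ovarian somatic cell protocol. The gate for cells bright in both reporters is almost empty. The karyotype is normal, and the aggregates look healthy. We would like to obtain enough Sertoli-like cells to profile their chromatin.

Nr5a1 marks gonadal somatic cells of either sex, so its appearance does not mean that a testis program has begun. Sertoli identity also requires sustained Sox9, which WNT signaling opposes. An Nr5a1-positive population with little Sox9 therefore suggests that gonadal induction succeeded and the cells then turned ovarian, as XY cells do in this protocol.

Three choices follow. First, preserve the induction, including 14 μM CHIR99021 on day 0. Second, remove the opposition to Sox9 by supplying the WNT inhibitor IWR1 at 20 μM on day 4. Pushing FGF9 to 100 ng/mL does not achieve this. Third, hold BMP4 at 20 ng/mL and FGF9 at 2 ng/mL in that medium. BMP's ovarian role in the embryo does not prevent functional Sertoli-like cells from forming here. A base with 10% KnockOut Serum Replacement is preferable, though 15% works.

At about day 8, collect the double-bright, PDGFRα-negative cells, setting gates against an untreated culture. Before profiling, stain for AMH and PAX8, since Sox9 also labels Pax8-positive supporting-like cells.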